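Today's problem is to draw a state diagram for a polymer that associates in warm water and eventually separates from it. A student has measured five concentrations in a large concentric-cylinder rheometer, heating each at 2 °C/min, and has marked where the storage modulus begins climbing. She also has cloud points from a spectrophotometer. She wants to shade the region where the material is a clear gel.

That region is only as good as its edges. Her rheometer temperatures may be too low, plausibly because a sensor inside the bob receives its heat through the sample. Meanwhile, fast heating can push optical cloud points upward. Together, these errors would widen the region from both sides.

Laboratories disagree about such shifts, so she must find the direction on her instrument, as you must on yours. She should heat fresh portions at several rates from 0.2 to 2 °C/min, plot onset against rate, and use only the flat, slow end. A thermocouple in the solution checks the offset. The cloud points need their own rate check.

Now, does the corrected upturn give her the lower edge? It need not, because chains can associate a few degrees before they form a network. She should draw that line as the pre-gel onset. For the gel boundary, she needs isothermal frequency sweeps at each concentration, locating where tan δ is independent of frequency. Only the area above that boundary and below clouding gets shaded.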